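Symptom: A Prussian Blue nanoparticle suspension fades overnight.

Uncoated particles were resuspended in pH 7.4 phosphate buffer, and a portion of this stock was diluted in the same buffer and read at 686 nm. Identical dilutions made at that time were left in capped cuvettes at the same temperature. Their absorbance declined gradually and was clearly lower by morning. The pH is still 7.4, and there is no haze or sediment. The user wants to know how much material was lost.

The natural first move is to compare the morning reading with the original dilution, and here it works. Subtract the blanks and calculate percent lost = 100 × (1 − morning absorbance / original absorbance).

This comparison fails when the reference is in water, because transfer to pH 7.4 reversibly shifts the band and lowers it by roughly a fifth within seconds. These particles were already in the same phosphate buffer when first measured, and the pH held. Report the fading as degradation since that reading, as estimated by absorbance.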